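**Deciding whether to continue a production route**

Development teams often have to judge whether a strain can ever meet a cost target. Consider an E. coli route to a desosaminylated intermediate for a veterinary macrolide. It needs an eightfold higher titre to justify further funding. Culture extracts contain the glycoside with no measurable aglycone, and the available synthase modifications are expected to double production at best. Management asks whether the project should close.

Closure would be premature, because full glycosylation does not exhaust the gains from sugar supply. The sugar pathway itself may have sharply reduced polyketide formation. Grow an otherwise identical aglycone-only strain and divide its molar titre by the producer's combined glycoside and aglycone. A quotient near one supports the pessimistic assessment. A quotient well above eight justifies deleting the precursor-consuming genes rmlC, wecDE and vioAB, which can return an order of magnitude. That estimate has a narrow experimental basis, so let the deletion strain's measured titre settle the funding.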